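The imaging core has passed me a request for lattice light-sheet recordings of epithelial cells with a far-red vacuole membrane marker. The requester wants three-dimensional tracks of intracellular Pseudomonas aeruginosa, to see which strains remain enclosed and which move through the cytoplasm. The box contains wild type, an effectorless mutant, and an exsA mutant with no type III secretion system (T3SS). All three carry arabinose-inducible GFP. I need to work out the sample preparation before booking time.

Better optics will not help if my label changes where the bacteria go. Turning on this plasmid with arabinose can diminish secretion and movement through the cytoplasm. The exsA strain would remain enclosed regardless, so I could get beautifully resolved movies that understate how much the strains differ.

I will ask for the wild type and effectorless mutant with T3SS-promoter GFP replacing their current plasmid. The effectorless strain still has the apparatus, so it belongs with wild type. The exsA strain cannot activate that promoter and will stay as supplied.

Two checks come before the booking. One is to image wild type under each label and count what fraction of invaded cells show spread. The other is a secretion gel of wild type alone, with arabinose, with the inducible plasmid, and with both. I will trigger each culture with 2 mM EGTA and normalize precipitated supernatant proteins to culture density. I would accept a common label only if it preserved both readouts. Equal colony counts or host death would not persuade me. With evidence from only one background and construct, and no known mechanism, I have no correction factor to borrow.

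On the day, I will infect at ten bacteria per cell. At hour 3, coverslips go into medium with propidium iodide and 200 µg/mL amikacin. At 3.5 to 3.75 hours, only the exsA sample gets 10% L-arabinose, diluted tenfold, so it needs its own bath. I will collect volumes hourly from hour 4 to hour 20, judge location only in invaded cells that keep the dye out, and make no brightness comparisons between promoters.

My report must say that the reporter tracks represent T3SS-expressing bacteria and miss silent ones in vacuoles. If the requester wants a full census, I will fix parallel coverslips for inside/outside antibody staining.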